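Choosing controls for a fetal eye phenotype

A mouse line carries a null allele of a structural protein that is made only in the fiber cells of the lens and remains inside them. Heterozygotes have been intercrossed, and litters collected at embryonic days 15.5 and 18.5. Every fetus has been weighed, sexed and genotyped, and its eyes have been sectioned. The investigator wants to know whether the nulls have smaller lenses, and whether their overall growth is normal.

Before adopting littermates as controls, ask whether the mutation could change the pregnancy that they all share. A gene that governs hormone exposure in the uterus or placenta, such as Dio3, can do so. Wild-type fetuses of carrier parents may then be delayed or malformed themselves, and concurrent wild-type × wild-type matings are needed to reveal it.

This protein, however, is confined to the lens. It has no plausible route to the uterus, the placenta or a neighboring fetus. Wild-type littermates are therefore the right controls, and the litters already collected will serve.

Measure the lenses blind to genotype, and average the two eyes of each fetus. At each age, model lens diameter on genotype, sex and litter size, with litter as a random effect. Do the same for body weight. Report null minus wild type and heterozygote minus wild type, each with its confidence interval. Comparing within litters also improves precision, because it removes differences between dams and in the timing of conception.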